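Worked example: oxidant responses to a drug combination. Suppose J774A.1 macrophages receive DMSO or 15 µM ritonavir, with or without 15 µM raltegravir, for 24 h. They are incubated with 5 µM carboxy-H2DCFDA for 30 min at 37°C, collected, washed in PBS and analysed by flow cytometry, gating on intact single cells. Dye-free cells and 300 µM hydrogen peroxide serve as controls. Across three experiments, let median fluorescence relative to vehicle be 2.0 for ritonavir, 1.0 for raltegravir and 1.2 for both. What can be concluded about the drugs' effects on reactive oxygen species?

Your probe reports oxidation only if the groups load and retain it similarly. That deserves thought here, because J774 cells actively export anionic dyes and ritonavir inhibits some efflux transporters, which could brighten cells without extra oxidants.

To explain your whole pattern, though, ritonavir would have to double the dye content, and raltegravir would have to undo most of that while doing nothing alone. A general reduction in loading sufficient to turn 2.0 into 1.2 would put raltegravir alone near 0.6, while simple efflux inhibition would leave the combination near 2.0. You see neither. A transport interaction remains possible but is less likely, and running the oxidation-independent analogue carboxy-DCFDA through the four conditions would test it, which your peroxide control cannot.

Probe oxidation also depends on iron and peroxidase activity, so fluorescence is not proportional to any single oxidant. That limits the wording more than the comparison.

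The likeliest reading is that ritonavir increases cellular oxidant activity, doubling the signal, while raltegravir has no detectable effect alone and removes about 80% of that increase. Report those numbers as changes in probe fluorescence, without assigning a particular species or claiming that raltegravir scavenges it directly.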